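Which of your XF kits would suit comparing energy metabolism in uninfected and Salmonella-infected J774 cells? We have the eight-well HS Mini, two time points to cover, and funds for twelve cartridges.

The best fit is Agilent's Seahorse XFp Real-Time ATP Rate Assay Kit, which runs on the HS Mini and splits ATP production into glycolytic and mitochondrial contributions. Choose the XFp Cell Mito Stress Test instead if your main question is spare capacity or mitochondrial damage, or the Glycolytic Rate Assay for detail on glycolysis alone.

Each plate gives you two blanks, three uninfected wells and three infected wells, so I'd stick to one assay:

1. Use two cartridges to check density and infection, starting around 20,000 to 40,000 cells per standard miniplate well and an MOI of 10.

2. Use eight for four independent infections at each time point, such as 4 and 18 hours, with 1.5 µM oligomycin and 0.5 µM rotenone/antimycin A.

3. Keep two for repeats.

You'll also need XF DMEM, pH 7.4, with 10 mM glucose, 2 mM glutamine and 1 mM pyruvate.

Salmonella also consume oxygen and acidify the medium, so after a 30 minute infection, wash and apply gentamicin at 100 µg/mL for an hour, then 10 µg/mL, treating controls identically. Intracellular bacteria can still contribute, so watch for increased OCR remaining after rotenone/antimycin A. Use stationary-phase bacteria to limit rapid macrophage death, and normalise to cell counts so that cell loss doesn't look like metabolic suppression.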